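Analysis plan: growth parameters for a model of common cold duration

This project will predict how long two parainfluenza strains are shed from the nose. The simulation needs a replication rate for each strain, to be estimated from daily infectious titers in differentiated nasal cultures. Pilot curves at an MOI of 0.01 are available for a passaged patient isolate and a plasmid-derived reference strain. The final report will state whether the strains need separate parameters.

The pilot curves will not set these rates, because uncounted defective interfering particles can depress a passaged stock's growth at 0.01 and bias every prediction. We will test both strains at 0.001, 0.01 and 0.1 in triplicate within one culture batch, estimating rates primarily from log titers at 0.001 before the plateau. A gap persisting across doses will justify separate parameters. A shortfall arising only above 0.001 will be provisionally attributed to the stock and excluded. Because that anchor has limited support, we will recheck any such shortfall with an independent preparation.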